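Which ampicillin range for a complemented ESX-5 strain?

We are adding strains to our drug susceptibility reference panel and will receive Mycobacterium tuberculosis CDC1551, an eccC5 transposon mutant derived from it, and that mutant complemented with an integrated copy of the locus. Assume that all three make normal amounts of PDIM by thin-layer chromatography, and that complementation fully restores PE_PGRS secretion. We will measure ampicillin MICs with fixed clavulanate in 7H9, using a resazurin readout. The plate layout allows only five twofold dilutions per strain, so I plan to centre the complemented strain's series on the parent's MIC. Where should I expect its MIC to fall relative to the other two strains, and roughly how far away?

Centring on the parent assumes the usual logic of complementation: the mutant differs from its parent at one locus, that difference causes the phenotype, and restoring the locus reverses it. This works well for dispensable genes, whose disruption imposes little selection for other changes. It is a weak assumption for eccC5.

EccC5 is a core component of ESX-5, which is normally essential or nearly so in slow-growing mycobacteria, apparently because its substrates help nutrients cross a very impermeable outer membrane. A leakier envelope can relieve that requirement. Recovering a viable transposon mutant may therefore have selected a background that was already more permeable, or that became so. The complemented strain inherits that background, and adding back the locus would not repair it. With clavulanate suppressing BlaC, ampicillin susceptibility should depend substantially on how easily the drug gets in.

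The two reassurances offered do not close this gap. Normal PDIM excludes the most obvious route to permeability, loss of that lipid, but thin-layer chromatography says nothing about its placement or about other envelope components. Restored PE_PGRS secretion shows that the integrated copy works, which disposes of poor expression as a concern, but does not show that the barrier is parental. The transposon could cause hypersusceptibility directly, in which case complementation would rescue it, but that leaves the mutant's viability less well explained.

The assay itself is unlikely to change the ranking. Medium, clavulanate and ampicillin decay are shared across strains, and modest growth differences should shift a resazurin endpoint by only about one dilution. The narrow range matters more, since a series centred on the parent reaches only fourfold below it and could inhibit growth in every well.

Expect the complemented strain's MIC to lie near the mutant's, within about one dilution, and roughly four- to eightfold below the parent's. Run its five concentrations from the parent's MIC down to one-sixteenth of that value. An inherited permeability defect is a risk I infer from the biology; I am moderately confident of the direction and less sure of the size.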